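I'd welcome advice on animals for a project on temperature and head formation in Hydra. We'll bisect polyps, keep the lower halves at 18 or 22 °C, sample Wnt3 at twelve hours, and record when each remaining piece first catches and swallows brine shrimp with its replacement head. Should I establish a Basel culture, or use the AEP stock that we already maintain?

AEP and an early Wnt reading bring to mind a known trap, in which an initial response is credited as a finished structure. When wounds are held open, AEP induces Wnt genes as Basel and 105 do, but doesn't share their ability to make ectopic heads. Even Basel needs a second oral amputation for aboral heads, probably to lift renewed inhibition.

To be misled that way, you would have to let the signal substitute for the outcome. You will be watching each head feed. You are also asking for ordinary replacement at the oral cut, which AEP performs routinely.

Use your AEP stock. Bisect at a consistent level, divide the pieces between temperatures, and compare time to first feeding as planned.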